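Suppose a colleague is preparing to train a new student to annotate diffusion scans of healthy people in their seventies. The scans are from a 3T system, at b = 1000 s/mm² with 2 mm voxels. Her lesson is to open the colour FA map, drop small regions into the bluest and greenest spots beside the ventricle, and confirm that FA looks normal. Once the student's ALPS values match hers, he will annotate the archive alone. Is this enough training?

The two could agree perfectly and still share a placement effect. In healthy older people, ordinary placement gives ALPS about 0.1 higher than placement avoiding strongly unequal radial diffusion, while FA hardly changes. Left–right fibres hidden within blue or green voxels are one possible explanation.

Teach him to make a second copy of each map, with voxels blacked out wherever the middle eigenvalue divided by the smallest, λ2/λ3, exceeds 1.8. Without seeing participant details, he should place 2 × 2 voxel regions in the blue projection and green association fibres of both hemispheres, level with the lateral ventricle body. He then repeats this on the copy, avoiding black voxels, and calculates (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for each placement.

Have him count the black voxels within his ordinary regions. If there are almost none, ordinary placement stands. Otherwise he reports both indices, with the masked one as a sensitivity analysis unless a multi-fibre fit on a few scans shows left–right fibres concentrated in those voxels. Sign him off when he can do both placements.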